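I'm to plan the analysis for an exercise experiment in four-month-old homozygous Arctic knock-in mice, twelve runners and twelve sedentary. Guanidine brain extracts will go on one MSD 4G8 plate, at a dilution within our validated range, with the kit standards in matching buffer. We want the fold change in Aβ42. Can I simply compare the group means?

Plate-to-plate drift would be the usual concern, but everything fits on one plate.

I do notice that the target differs from the standard within the detector's binding site, since Arctic lies in the 4G8 epitope. Such a mismatch can scale readings down. To distort a comparison, though, it has to affect the groups unequally, as it might between knock-ins and wild types, where weaker binding could pass for less peptide.

My mice all make the same peptide. Any detection factor should multiply both means equally and cancel in the fold change. Nor does the overlap call for switching kits: we're within range, and one laboratory reports 4G8 as more sensitive than 6E10 in such brains.

I'll keep the kit and its standards, treat each mouse as one replicate, and report the ratio of group means with its confidence interval.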